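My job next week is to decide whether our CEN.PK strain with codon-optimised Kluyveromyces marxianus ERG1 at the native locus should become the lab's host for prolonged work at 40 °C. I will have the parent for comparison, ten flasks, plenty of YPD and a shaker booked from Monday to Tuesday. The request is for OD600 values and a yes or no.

I need a longer booking. At 40 °C, this replacement shows no detectable gain in 24-hour density before the third daily passage, so Tuesday's reading would have me rejecting a useful strain.

I'll preculture five colonies per strain at 30 °C, then start each at OD600 0.1 in 20 mL of YPD at 40 °C and 200 rpm. Every 24 hours I'll read the flasks, reseed fresh medium at 0.1 and compare strains by a two-sided Welch's t-test. I'll give my answer after seven passages, when growth has settled.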